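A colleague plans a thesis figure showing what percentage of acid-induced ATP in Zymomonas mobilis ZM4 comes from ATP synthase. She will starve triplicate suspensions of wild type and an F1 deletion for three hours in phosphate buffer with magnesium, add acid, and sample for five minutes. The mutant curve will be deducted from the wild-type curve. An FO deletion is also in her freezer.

The deduction assumes that the F1 mutant makes ATP normally by other routes. Yet besides staying flat after acid, it manages only a weak fold rise on glucose, where glycolysis suffices. The FO mutant responds to both, so the percentage would depend on which deletion she picked.

She should starve all three strains identically and add parallel 5 mM glucose pulses, measuring absolute ATP per biomass before and after. A mutant rising less and finishing lower than wild type is an impaired blank. Either way, the figure should show unsubtracted curves, captioned as consistent with synthase activity, with the percentage dropped.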